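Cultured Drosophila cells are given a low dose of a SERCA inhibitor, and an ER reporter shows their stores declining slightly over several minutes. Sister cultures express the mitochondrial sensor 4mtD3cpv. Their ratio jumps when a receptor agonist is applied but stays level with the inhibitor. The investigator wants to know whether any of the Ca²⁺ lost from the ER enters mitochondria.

Gradual release keeps matrix Ca²⁺, C, near rest, roughly 0.1 µM. Fluorescence follows occupancy, Cⁿ/(Kdⁿ + Cⁿ). Taking the Hill coefficient n as 1 for illustration, the slope is Kd/(Kd + C)², which is greatest when Kd equals C. Thus 4mtD3cpv (Kd about 0.6 µM) can report a receptor-driven surge yet miss a trickle. Repeat with mito-R-GECO1 (about 0.14 µM), comparing fractional brightening over baseline with vehicle during the first minutes. Dynamic range also matters, and the advantage may differ in fly cells, so run both sensors and check matrix pH.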